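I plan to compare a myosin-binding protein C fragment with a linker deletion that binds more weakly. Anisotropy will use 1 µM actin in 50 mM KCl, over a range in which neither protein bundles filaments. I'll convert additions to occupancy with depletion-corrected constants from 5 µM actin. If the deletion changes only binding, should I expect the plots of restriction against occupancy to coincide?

Bundling would be most people's first concern, but your range excludes it. My hesitation is that you would be predicting binding at a concentration where you haven't observed it. Apparent constants can shift with the conditions, so two proteins with identical effects may yield different plots.

Yours should coincide against true occupancy, but may separate against calculated occupancy. One of these fragments can bind roughly half the predicted amount after fivefold dilution of actin while another binds as expected. If your deletion does that, its initial slope will be halved, and the linker will seem to transmit an effect along the filament. The behaviour is unexplained and sparsely documented, so don't assume that the weaker binder is affected, or simply divide by two.

Your depletion correction should stay, but you also need each protein's occupancy measured at 1 µM actin. Spin 200 µl samples across the full titration, with the cuvette's label, phalloidin, buffer and temperature. Plot restriction against those values before judging whether the curves coincide.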